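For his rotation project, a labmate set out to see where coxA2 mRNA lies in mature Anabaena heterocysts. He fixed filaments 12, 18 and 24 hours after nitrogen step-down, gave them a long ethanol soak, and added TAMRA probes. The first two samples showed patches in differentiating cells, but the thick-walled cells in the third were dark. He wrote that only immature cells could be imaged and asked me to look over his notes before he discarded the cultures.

Keep the cultures and sample through 48 hours, including intermediate times. Heterocysts that are unreadable around one day can give way to labeled mature cells by two, probably because the envelope grows leakier. Stopping now could miss the very cells he wants. He should identify them by low pigment and thick walls, without assuming that late positives are new proheterocysts, and report the fraction labeled at each stage. The timing is thinly documented and recovery may be partial, so he should track access with a ribosomal RNA probe.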